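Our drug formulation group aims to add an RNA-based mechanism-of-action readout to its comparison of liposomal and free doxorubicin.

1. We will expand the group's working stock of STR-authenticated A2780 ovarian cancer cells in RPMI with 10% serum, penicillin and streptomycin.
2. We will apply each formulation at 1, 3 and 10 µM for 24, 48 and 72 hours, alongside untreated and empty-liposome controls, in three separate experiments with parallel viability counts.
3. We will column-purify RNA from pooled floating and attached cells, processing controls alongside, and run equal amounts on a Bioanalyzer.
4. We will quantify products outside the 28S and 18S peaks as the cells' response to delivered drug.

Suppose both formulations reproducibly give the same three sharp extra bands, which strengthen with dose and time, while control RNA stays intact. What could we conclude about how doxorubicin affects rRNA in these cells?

Three sharp bands would suggest discrete RNA species, but a Bioanalyzer reports only their size and amount. Reading them as a cellular response assumes that both the RNA and whatever cut it came from the A2780 cells.

Handling damage seems unlikely to me, since it tends to produce a variable smear and should also affect controls processed alongside. The lipid cannot explain bands that also appear with free drug, and pooling floating and attached cells avoids selecting survivors. Cleavage during cell death is quite plausible at these doses and times, although it would say little about doxorubicin's primary action.

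What I cannot find in the outline is evidence that the flasks contain only human cells. This is a working stock, STR profiling establishes only its human identity, and mycoplasma can persist unnoticed in penicillin and streptomycin. Its 16S and 23S rRNAs run apart from the human peaks. As doxorubicin suppresses transcription and kills host cells, loading equal amounts of RNA could enrich a previously inconspicuous microbial contribution. Two bacterial rRNAs would not by themselves explain three bands, but mycoplasmas also make nucleases, which could reach host ribosomes as membranes fail and cut exposed sites into discrete fragments.

Either route could strengthen with dose and time, look identical for both formulations, and leave healthy controls apparently intact. Three experiments from one stock would share the problem, and viability counts would track the bands under either explanation. I have no evidence that this stock is infected, but I am confident that the design cannot exclude it.

I would conclude only that both formulations produce the same treatment-associated RNA pattern, with cleavage of human rRNA by the cells' own enzymes plausible but unproven. Before using it as a mechanism readout, I would test the working stock for mycoplasma by PCR, repeating the experiment in clean cells if it is positive, and establish the bands' origin by Northern blotting with probes specific for human 28S and 18S.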